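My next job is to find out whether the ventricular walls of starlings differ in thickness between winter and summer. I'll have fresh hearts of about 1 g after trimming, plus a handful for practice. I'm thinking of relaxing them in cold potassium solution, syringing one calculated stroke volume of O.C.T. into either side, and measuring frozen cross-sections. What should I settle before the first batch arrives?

Frozen thickness readings need an unbroken wall, and a bird's right ventricle can rupture on freezing with a full stroke volume of O.C.T. inside. My lifelike fill could ruin what I want to measure.

I'll start at half, using 0.0875 × M^1.05 mL with M in grams, so roughly 0.09 mL per ventricle. Not knowing what starling hearts tolerate, I'll inspect the practice ones before freezing and after slicing, and first reduce the volume if the right wall splits. When walls stay whole around clear cavities, I'll adopt that fraction for both seasons.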